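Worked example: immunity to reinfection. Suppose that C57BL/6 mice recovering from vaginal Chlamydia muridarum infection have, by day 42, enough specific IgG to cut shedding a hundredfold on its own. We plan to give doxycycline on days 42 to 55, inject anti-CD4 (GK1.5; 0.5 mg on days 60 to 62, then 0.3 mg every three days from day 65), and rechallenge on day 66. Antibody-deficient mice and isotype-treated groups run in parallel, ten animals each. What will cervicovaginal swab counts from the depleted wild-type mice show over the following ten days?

GK1.5 removes CD4 T cells, but it does not remove circulating IgG or the long-lived plasma cells that secrete it. Those plasma cells no longer need T cell help. The primary infection also ran its course with CD4 cells present, so class switching, affinity maturation and priming of the genital tissue all took place before depletion.

One might wonder whether the antibody will fade between day 42 and rechallenge. Mouse IgG has a half-life of roughly a week, so if production stopped, 24 days would leave about a tenth of it. Production does not stop, however. Doxycycline clears remaining bacteria without removing plasma cells, and titres after an established infection persist for months. Depletion will blunt a fresh T-dependent antibody boost, but the hundredfold protection comes from antibody already being made. The doxycycline itself, with a half-life of hours, will be gone after eleven days.

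The depleted wild-type mice should therefore remain substantially protected. Many or all are likely to become culture-positive, but early counts should be roughly a hundredfold below those of an unprotected mouse. For illustration, where an unprotected animal yields a million inclusion-forming units per swab, these would yield around ten thousand. Counts should then decline over the ten days, with some animals at or near the detection limit by the end, although the exact day of clearance can't be predicted from these figures.

Isotype-treated wild-type mice, which have both antibody and CD4 memory, should shed less and clear sooner. Isotype-treated antibody-deficient mice should also control the infection, using their T cells. Depleted antibody-deficient mice lack both defences and should shed heavily throughout. The gap between the two depleted groups shows the protection that antibody provides when CD4 cells are absent at rechallenge.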